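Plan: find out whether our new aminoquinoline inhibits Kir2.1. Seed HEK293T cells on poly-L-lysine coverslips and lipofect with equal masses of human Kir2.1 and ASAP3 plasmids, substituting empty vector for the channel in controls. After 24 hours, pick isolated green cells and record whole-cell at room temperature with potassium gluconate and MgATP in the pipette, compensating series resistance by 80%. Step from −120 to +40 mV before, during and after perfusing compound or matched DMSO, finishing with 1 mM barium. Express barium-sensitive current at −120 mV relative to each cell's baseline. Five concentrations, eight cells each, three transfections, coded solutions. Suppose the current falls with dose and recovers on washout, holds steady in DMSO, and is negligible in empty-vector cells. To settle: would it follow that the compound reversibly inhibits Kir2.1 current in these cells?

The claim at stake is a narrow one, so the question is whether anything other than reduced Kir2.1 current could produce a dose-dependent, reversible fall in the barium-sensitive signal.

ASAP3 deserves attention because it is a membrane voltage sensor as well as a green marker. Its sensing domain moves charge during voltage steps, but this produces a brief transient rather than a sustained inward current, and it should cancel on barium subtraction. The sensor is also present in the empty-vector cells, where the measured current is negligible. Any effect on channel expression is absorbed by normalising each cell to its own baseline. Aminoquinolines can fluoresce, but light is used only to choose cells before exposure, so optical interference cannot affect the readout.

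Rundown through loss of PIP2 could mimic inhibition, but MgATP helps sustain that lipid, and rundown would not explain both stable currents in DMSO and recovery on washout. Endogenous barium-sensitive channels are accounted for by the empty-vector result. Changes in seal leak could distort a subtraction based on one final barium application, but are unlikely to track dose and reverse consistently. Large Kir2.1 currents will leave some voltage error even with 80% compensation. That error shrinks as current falls, so it tends to understate inhibition and shift apparent potency without creating an effect.

As a weak base, the compound might cross the membrane and block from the cytoplasmic side, where inward potassium flow at −120 mV could partly relieve the block. That could hide activity or slow recovery, but the supposed results already show both inhibition and washout. It might instead act indirectly through membrane lipids, which would change the mechanism while still counting as inhibition of the current.

The experiment should go ahead as planned. With those results, it would follow with high confidence that the compound reversibly inhibits Kir2.1 current in these cells under these recording conditions. The risk of an artefact is low, and the conclusion requires neither direct binding nor selectivity.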